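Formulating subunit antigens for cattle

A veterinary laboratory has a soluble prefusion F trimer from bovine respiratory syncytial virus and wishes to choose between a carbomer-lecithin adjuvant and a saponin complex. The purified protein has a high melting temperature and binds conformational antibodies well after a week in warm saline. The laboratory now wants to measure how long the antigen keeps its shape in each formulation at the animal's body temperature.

Sample the actual formulations within hours, and allow for complete loss of signal. Buffer stability can mislead badly. With thermostable, unfixed HIV Env at 37°C, carbomer-lecithin can abolish detectable binding within three days, whereas saponin complexes leave about half after a week. Apex and receptor-site epitopes disappear together. Whether F behaves similarly is uncertain and must be piloted.

Take samples at 0, 2, 6, 12, 24, 48 and 72 hours, and again at a week, with saline controls and adjuvant blanks. Dilute late samples minimally. Use a quaternary-specific antibody and one that binds both monomer and trimer, expressing each as 100 × response / untreated starting response within the linear range. A ratio between them would conceal shared loss. Report an antibody against the opened or rearranged form directly, and run native gels, since degraded protein may bind none of the three.

If loss is rapid, change adjuvant or try light cross-linking, checking epitopes and repeating the course beside unfixed protein. Rapid decay in vitro does not by itself prove poor protection.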